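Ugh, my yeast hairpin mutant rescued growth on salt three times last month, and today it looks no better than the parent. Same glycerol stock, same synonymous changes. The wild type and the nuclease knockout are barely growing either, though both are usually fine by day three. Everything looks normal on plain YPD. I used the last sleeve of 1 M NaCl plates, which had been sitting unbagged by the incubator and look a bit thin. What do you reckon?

I reckon it's the plates. Sitting unbagged somewhere warm has probably dried them out, and losing a fifth of the water turns 1 M NaCl into 1.25 M, enough to flatten everything and hide a rescue. That fits the thin agar, the struggling controls and the normal growth on YPD, so I wouldn't count today's result against your mutant.

Pour fresh YPD with 1 M NaCl (58.4 g per litre of final volume), at a measured 25 to 30 mL per plate. Add some at 0.8 and 1.2 M, since rescue may only show over a narrow range. Let them dry with the lids on for a day or two at room temperature, then bag them and refrigerate.

Streak all four strains from the stocks, grow them to the same phase as last month and match the ODs. Spot 3 to 5 µL of fivefold dilutions, starting around OD600 0.5, with every strain on each plate and a plain YPD control. Incubate at 30°C in a loosely closed box, away from the fan, and photograph on days two to five. If the controls recover and the rescue returns at 1 M, you have your answer.

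For a quick check today, weigh a few leftover plates against fresh ones poured to your usual volume. If they aren't much lighter, the next suspect is a mistake in that batch, such as too much salt, which fresh plates will also fix. Should the controls still struggle on those, check the incubator temperature and try growth curves in liquid YPD with 0.6 to 1 M NaCl.

I'd only question the mutant if the controls recover and it still doesn't rescue. In that case, sequence across the hairpin and test a few colonies, ideally alongside an independent isolate.

It's worth writing the pour date and starting weight on a couple of plates from each batch, so you can catch drying before it costs you another experiment.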